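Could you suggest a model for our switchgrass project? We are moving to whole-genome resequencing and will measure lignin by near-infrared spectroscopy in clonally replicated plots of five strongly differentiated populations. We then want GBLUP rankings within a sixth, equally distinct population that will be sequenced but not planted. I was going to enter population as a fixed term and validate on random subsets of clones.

Make the intercept your only fixed term. Within an unseen switchgrass population like yours, a population term typically lowers accuracy by around 0.05, and principal components occasionally lower it by 0.4. Random subsets mask both losses.

Calculate design-adjusted clone means that retain population differences, and build relationships across all six populations. Experience differs between labs, so exclude each planted population in rotation and compare the three models' correlations with lignin inside it, watching the worst drop. Unless structure terms come out reliably ahead, rank the sixth population on the intercept-only predictions.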